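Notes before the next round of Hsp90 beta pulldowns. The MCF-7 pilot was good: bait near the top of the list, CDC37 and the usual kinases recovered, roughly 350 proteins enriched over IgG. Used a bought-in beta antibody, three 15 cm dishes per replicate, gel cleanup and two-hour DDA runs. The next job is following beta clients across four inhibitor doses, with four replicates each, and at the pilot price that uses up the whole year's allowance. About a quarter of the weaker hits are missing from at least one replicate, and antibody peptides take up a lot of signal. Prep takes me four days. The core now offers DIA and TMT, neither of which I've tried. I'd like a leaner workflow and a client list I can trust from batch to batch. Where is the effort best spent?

My best investment is smaller pulldowns read by DIA, once I've confirmed that the antibody is beta-specific. In order:

1. Check specificity. I'll look for alpha-unique peptides in the pilot, then test capture of recombinant alpha and beta, since mixed dimers could explain some alpha. If it cross-reacts, I need another antibody or an endogenous tag.

2. Scale down. I'll compare 0.5, 1 and 2 mg of lysate with 2 to 5 µg of antibody from one lot, keeping 20 mM molybdate constant to stabilise client complexes.

3. Drop the gel. Crosslinking the antibody, eluting in nonreducing SDS and digesting by SP3 should cut antibody signal and bring prep to about two days.

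4. Try 45 to 60 minute DIA on triplicates. Many gaps probably reflect DDA sampling, so I'll aim for fewer missing hits and median CVs below 20%. TMT is the fallback if instrument time dominates the quote, though ratio compression flattens dose responses.

5. Block the experiment. Four doses plus vehicle makes twenty IPs, with each batch holding one full replicate, IgG and a pooled reference.

I'll require IgG enrichment in three of four vehicle replicates, normalise to bait and use dose response to prioritise clients. Treating for just one to two hours and saving inputs will help separate lost binding from degradation.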